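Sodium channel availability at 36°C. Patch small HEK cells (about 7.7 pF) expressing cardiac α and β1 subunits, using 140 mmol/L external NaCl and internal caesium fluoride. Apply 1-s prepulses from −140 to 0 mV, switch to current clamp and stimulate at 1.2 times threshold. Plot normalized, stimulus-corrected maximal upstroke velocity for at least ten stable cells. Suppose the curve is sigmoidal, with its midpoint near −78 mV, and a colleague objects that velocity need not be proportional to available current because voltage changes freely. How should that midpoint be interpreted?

Let's follow a channel through the protocol. It sits at the prepulse voltage for a second, ample for fast inactivation to settle at 36°C. We then release the clamp and stimulate. With a prompt switch and brief stimulus, it has little time to change its availability before opening. Its current then goes almost entirely into charging the membrane, because a small HEK cell is effectively isopotential and has few competing currents. At 7.7 pF, each nanoampere gives about 130 V/s.

Our colleague is right that current at that instant needn't scale exactly with channel availability. With many channels, voltage races towards the sodium reversal potential and driving force falls. With few, the slower rise allows more inactivation. But stimulating relative to threshold helps keep take-off comparable, normalization removes any common loss, and the curve is steep. With a slope factor of roughly 6 mV, even if half-maximal velocity meant 40% or 60% availability, we would be off by only about 2.4 mV. A 10 mV error would require it to mean about 16% or 84%, which is implausible here.

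Our channel also spends minutes exposed to internal fluoride, during which inactivation commonly drifts negative by several millivolts. That limits extrapolation to intact myocytes, but conventional voltage clamp would share the shift.

We should read −78 mV as a good estimate of the half-inactivation voltage under these recording conditions, and expect well-controlled voltage clamp at a matched time after break-in to agree within a few millivolts.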